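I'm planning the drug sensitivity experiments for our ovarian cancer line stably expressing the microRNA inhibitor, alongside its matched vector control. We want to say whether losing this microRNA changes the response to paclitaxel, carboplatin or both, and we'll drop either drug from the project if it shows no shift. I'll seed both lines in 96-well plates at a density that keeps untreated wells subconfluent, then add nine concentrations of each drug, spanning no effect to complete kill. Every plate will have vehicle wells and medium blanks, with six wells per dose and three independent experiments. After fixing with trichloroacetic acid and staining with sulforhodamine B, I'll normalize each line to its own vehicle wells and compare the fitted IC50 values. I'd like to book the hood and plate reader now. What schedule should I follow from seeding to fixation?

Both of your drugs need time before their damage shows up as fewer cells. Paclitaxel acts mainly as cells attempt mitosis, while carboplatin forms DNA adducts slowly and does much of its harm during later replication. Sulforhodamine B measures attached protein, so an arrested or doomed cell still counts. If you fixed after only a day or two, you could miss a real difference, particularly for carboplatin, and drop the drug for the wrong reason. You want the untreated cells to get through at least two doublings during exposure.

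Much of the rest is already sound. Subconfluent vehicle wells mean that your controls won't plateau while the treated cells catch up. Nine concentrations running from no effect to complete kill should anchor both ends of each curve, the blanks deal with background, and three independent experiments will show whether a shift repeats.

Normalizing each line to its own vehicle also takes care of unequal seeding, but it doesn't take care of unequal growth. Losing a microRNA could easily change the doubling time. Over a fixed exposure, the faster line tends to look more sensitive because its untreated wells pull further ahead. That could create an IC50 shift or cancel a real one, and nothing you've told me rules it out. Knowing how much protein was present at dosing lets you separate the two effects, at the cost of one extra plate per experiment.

But do two doublings in the untreated wells mean that the treated cells have finished dying? They needn't. Cells damaged by carboplatin can stay arrested and attached for days, so at the usual 72 hours a line that will die and a line that will recover could stain alike. Complete kill at the top dose wouldn't exclude that near the IC50, and a paclitaxel shift would validate the timing only for paclitaxel. Since a negative result ends work on a drug, you need a later reading too.

Seed duplicate sets of plates on Thursday and dose on Friday, fixing the extra plate for growth correction at that point. Fix one set on Monday at 72 hours and the other on Wednesday at 120 hours. Choose a density that keeps vehicle wells subconfluent through Wednesday, and extend the doses downward, since longer exposure usually lowers the IC50. Book three independent runs, with the reader after staining and drying. Report each IC50 ratio with its exposure time, and drop carboplatin only if the curves also overlap at 120 hours.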